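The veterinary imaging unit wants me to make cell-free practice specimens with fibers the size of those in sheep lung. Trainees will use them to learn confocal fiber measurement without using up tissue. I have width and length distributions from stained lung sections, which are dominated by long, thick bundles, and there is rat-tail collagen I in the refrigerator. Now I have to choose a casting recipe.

I should cast at 37 °C in 8 kDa polyethylene glycol, using a final concentration near 200 mg/mL to reach 100% fractional volume occupancy. Packed this tightly, the polymer drives collagen into large bundles that a 4 °C set is unlikely to equal. Chain size is my key choice, because longer chains at unchanged occupancy yield thinner, shorter fibers, maybe by raising viscosity. Omitting the polymer yields the thinnest. With so little independent confirmation available, I will check one specimen against the sheep distributions before making the rest.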